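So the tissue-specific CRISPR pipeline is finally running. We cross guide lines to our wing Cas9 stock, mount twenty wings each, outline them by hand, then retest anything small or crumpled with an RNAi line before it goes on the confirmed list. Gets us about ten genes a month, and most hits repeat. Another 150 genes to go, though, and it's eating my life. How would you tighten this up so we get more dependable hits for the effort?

I'd stop mounting and outlining every cross. The saving lies in scoring quickly first and measuring only the candidates.

- Set up 30 to 40 guide lines per batch at 25°C, with about five Cas9 virgins and three males per vial. Flip after two or three days to prevent crowding, which shrinks wings. A heat-shock hid Y chromosome in the Cas9 stock removes most virgin collecting.
- Include a known moderate hit and a guide against a gene irrelevant to wings in each batch. The latter is your baseline, since Cas9 and cutting can affect growth themselves.
- Score about twenty anesthetized flies of one sex, blind, as normal, small, crumpled or otherwise abnormal. Note missing progeny classes too, so lethal crosses don't pass as negatives.
- Photograph crumpled wings on the fly, since their area means little. For small or doubtful ones, mount one wing from each of ten flies and measure with a Fiji threshold macro, checked against your existing outlines.
- Order RNAi lines as hits appear and retest in batches at 25°C, distrusting hits that need both 29°C and Dicer-2, which encourage artifacts. When RNAi disagrees, try independent guides before dropping the gene, because weak knockdown is common.
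- Call the confirmed list "reproduced by RNAi". Many insults shrink or crumple wings, so separate CRISPR and RNAi artifacts could agree, though how often is unclear. For the few genes you'll pursue, get a rescue or test a germline null (in clones if lethal) before claiming a requirement. If null wings are normal, rerun the reagents in that background, where a persisting defect indicates an artifact.

Before switching, blindly rescore some old genotypes by eye to see what you'd miss, and subsample your old measurements to check that ten wings recover the same hits. Eyes catch large changes well but can miss a 10% reduction. If those matter, keep measuring every line, with wings laid in rows and imaged in bulk for the macro.

Store spare flies from every cross in 70% ethanol, so you can mount when convenient and revisit negatives without recrossing. At one batch every two or three weeks, the first pass should take roughly three months.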